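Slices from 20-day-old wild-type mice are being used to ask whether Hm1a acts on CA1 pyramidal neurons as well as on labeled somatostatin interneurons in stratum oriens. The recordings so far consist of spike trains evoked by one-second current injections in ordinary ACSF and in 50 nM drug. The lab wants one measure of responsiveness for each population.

Begin with how a spike arises. A synaptic potential travels through dendrites, where sodium channels can amplify it, and fires the cell if it crosses threshold. Somatic injection probably bypasses that amplification, so the existing trains may conceal an effect.

Let m be the mean margin above threshold, with roughly Gaussian trial-to-trial noise of standard deviation σ. Spike probability is then p = Φ(m/σ), where Φ is the cumulative normal distribution. An activator adds a small margin δ, giving Δp ≈ φ(m/σ)δ/σ, where φ is the normal density. This is largest at m = 0, where p = 0.5.

The procedure follows. Set Schaffer collateral shocks to yield four to six spikes in ten trials at 1 Hz, without blockers. Add Hm1a and measure Δp at the identical intensity, since retuning would cancel δ. Average across cells and compare with vehicle, because ten trials are noisy.

Nothing in this argument is specific to interneurons. Despite their NaV1.1 enrichment, expect positive Δp in wild-type pyramidal neurons too, even with inhibition operating.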